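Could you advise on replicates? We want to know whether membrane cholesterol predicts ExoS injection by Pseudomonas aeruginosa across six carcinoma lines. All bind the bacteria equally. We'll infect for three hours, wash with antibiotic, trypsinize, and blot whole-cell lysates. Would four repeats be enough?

First consider that you are naming everything that survives a treatment after one of its sources. Any second source inflates such a total, however often you repeat it. Purified respiratory complex I, for instance, can seem active when a contaminating enzyme is consuming its substrate.

Your second source would be internalized bacteria, whose ExoS also escapes trypsin. Cholesterol might then appear to predict injection when it really predicts uptake.

Lines with equal binding can differ severalfold in uptake, and the band can follow, though the evidence is only correlative. Before fixing the replicate number, infect matching slides. Label external bacteria, then fix, permeabilize and label all bacteria in another colour. Count both populations in about 150 cells per line. If the bands track internal counts, report cell-associated ExoS instead of injection.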